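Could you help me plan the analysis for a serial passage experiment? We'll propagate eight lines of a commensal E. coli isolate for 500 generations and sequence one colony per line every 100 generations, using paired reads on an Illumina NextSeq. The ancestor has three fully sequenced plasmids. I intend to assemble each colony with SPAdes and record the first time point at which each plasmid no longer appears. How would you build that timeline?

Treat each disappearance as unresolved until you have examined that colony's reads. SPAdes can leave an entire E. coli plasmid out of the contigs and the graph even when it was sequenced well enough to reconstruct. In a time series, that would look like an early loss, or a loss followed by a return.

Keep all the assembly hits, since the recovery step misses other plasmids. For each gap in the timeline, remove adapters, trim to Phred 20 and run the read pairs through plasmidSPAdes at its defaults. This restores about half of the plasmids that assembly leaves out.

Compare each bin of contigs with the ancestral plasmids using QUAST. Divide aligned length by plasmid length for recall and by bin length for precision, then accept bins whose harmonic mean of the two reaches 0.95.

Where no bin passes, the question is still open, so map the reads to the ancestral sequence. Near-complete coverage including regions specific to that plasmid means it is likely still there. For each line, plot the first time point with no coverage of those regions and good chromosomal depth, labelled "not detected in the reads".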